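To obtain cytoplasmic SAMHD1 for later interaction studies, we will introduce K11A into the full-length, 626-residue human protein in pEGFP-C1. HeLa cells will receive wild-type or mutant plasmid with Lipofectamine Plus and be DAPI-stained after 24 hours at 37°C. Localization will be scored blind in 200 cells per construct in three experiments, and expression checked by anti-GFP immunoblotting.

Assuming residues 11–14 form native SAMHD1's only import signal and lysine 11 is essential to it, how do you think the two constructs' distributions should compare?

The EGFP tag is the first component to consider, because pEGFP-C1 places it just upstream of the import signal. It could in principle mask that signal or give the mutant another route into the nucleus. However, classical import signals work at internal positions, and this one lies in a flexible region beyond a linker, so masking is unlikely. EGFP has no import signal of its own, and it brings the fusion to roughly 100 kDa, too large for efficient passive entry even before oligomerization. Cleaved EGFP would enter freely, but enough to obscure the result would appear near 27 kDa on the planned blot.

The plasmid and lipid bring high expression and some cell stress. Mutant protein could associate with endogenous SAMHD1 and be carried into the nucleus, but the modest endogenous supply in HeLa should be greatly outnumbered by CMV-driven fusion protein. Lipofection may produce some rounded or very bright cells, but it should not make healthy nuclei generally permeable.

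The incubation allows many cells to divide, temporarily removing the nuclear barrier. Large soluble proteins without an import signal are mostly excluded as nuclei reform, so substantial chromatin retention would be needed to erase the difference. A faint residual pool is more plausible. DAPI and ordinary fixation and mounting, if used, come at the endpoint and should not relocate the protein in bulk.

Wild-type EGFP-SAMHD1 should therefore be predominantly nuclear, overlapping DAPI, while K11A should be predominantly cytoplasmic, with comparatively dark nuclei in most transfected cells. Both should give a band near 100 kDa. Some weak nuclear signal would be compatible with this result, and the design should provide the intended cytoplasmic SAMHD1.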